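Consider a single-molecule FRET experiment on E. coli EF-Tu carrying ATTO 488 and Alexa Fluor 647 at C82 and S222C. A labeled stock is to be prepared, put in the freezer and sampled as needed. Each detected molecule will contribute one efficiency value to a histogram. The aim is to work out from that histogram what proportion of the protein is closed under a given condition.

The natural first move is to divide high-FRET counts by total counts. However, high-FRET counts equal closed molecules plus anything else with nearby dyes. Freezing and thawing may unpredictably supply that second term, at about 0.9 to 1, even with flash-freezing in glycerol, though this rests on anecdote. GDP makes the first term small because the protein is mostly open. An excess over never-frozen protein with GDP therefore exposes the second term. Measure freshly labeled protein by default, and count from a thawed aliquot only if its GDP histogram matches the fresh one.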